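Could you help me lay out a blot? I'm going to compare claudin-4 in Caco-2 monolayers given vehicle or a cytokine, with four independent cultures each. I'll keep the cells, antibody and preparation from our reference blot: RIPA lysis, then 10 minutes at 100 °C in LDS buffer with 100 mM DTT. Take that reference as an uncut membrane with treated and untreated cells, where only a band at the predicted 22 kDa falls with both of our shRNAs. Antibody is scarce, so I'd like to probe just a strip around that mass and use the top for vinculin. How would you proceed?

A claudin band forms wherever the protein extracted from your cells migrates after sample preparation. Usually one looks near the predicted mass, although an endogenous claudin can run much higher than either that prediction or a transfected control. Cutting is risky when those are the only guides to its position.

Your position comes from knockdown on an uncut membrane, with the same cells, treatments, antibody and preparation. The 22 kDa band is already identified, and it is the only one that responds. Go ahead and cut.

1. Seed all eight cultures at the same density and treat them at the same stage after confluence, so that differences in differentiation do not pass for a cytokine effect.
2. Lyse in RIPA buffer with protease and phosphatase inhibitors, and measure the protein concentration.
3. Heat for 10 minutes at 100 °C in LDS buffer with 100 mM DTT, as you do for the reference.
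4. Load equal amounts, such as 20 μg per lane, with a prestained ladder. Put all eight samples on one gel, alternating vehicle and cytokine, so that uneven transfer does not favor one group.
5. Transfer as usual. Cut a strip from about 15 to 35 kDa for claudin-4, and keep the part above 75 kDa for vinculin.
6. Block both pieces, apply their primary antibodies, wash, and add the secondary antibodies. Use enough solution to keep each piece covered.
7. Image at exposures that leave every band unsaturated.
8. Subtract local background, and divide each claudin-4 signal by the vinculin signal from the same lane.
9. Divide those ratios by the mean of the vehicle group, treating each independent culture as one replicate.

Report the fold change in the 22 kDa band, with its confidence interval, as the cytokine's effect on claudin-4.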